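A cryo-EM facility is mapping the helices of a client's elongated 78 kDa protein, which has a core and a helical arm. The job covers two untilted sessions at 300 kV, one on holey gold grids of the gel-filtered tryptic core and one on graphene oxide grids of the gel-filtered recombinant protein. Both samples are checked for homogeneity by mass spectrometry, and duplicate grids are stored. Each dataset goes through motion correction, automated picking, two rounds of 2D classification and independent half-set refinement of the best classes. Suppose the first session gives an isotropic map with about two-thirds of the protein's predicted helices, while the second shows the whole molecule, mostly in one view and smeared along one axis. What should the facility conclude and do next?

The two maps describe different molecules. Trypsin has probably removed the arm, so a core map containing two-thirds of the predicted helices may be essentially complete. Flexibility or damage at the air-water interface could also erase density, but neither is needed to explain the absence of residues that were cut away before freezing. The mass spectrometry already collected can settle this, since a core of roughly 50 kDa would fit. Sample heterogeneity is an unlikely explanation after gel filtration and those mass checks.

The second map shows that the arm is present and ordered enough to survive averaging. Its weakness is a shortage of viewing directions, most likely because an elongated protein lies flat on graphene oxide. A moving arm would blur locally, whereas this map is smeared throughout along one axis. Classification may have discarded a few rare views, but recovering them is unlikely to fill the gap, and a longer untilted session on the duplicate grid would mostly add the same view. Tilting would help, although a 78 kDa particle has little contrast to spare for the longer path through ice and support.

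Because construct and support changed together, the graphene oxide cannot be blamed with certainty. The arm itself might favour one orientation on any grid. Still, holey gold gave well-distributed views of the smaller, harder target, and the intact protein has never been tried on it.

The facility should report the first map as the core and leave the arm's helices unassigned for now. It should then freeze the intact recombinant protein on holey gold under the conditions that worked for the core, committing to a full session once a short screening collection shows varied 2D views with the arm visible.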